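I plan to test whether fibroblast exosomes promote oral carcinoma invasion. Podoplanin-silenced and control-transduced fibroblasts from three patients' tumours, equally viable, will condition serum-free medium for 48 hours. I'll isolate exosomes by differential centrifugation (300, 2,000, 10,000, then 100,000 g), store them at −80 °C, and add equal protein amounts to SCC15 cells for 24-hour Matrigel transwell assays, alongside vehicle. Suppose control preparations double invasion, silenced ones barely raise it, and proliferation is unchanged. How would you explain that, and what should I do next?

My first thought is that differential centrifugation suits conditioned medium like this, but relies on vesicles being the main active material that sediments. Fibroblasts also secrete abundant fibronectin and collagen, some of which can pellet and encourage invasion. To explain everything, that material would have to survive the clearing spins, depend strongly on podoplanin and double invasion through an already matrix-rich barrier. That is possible, though I think it less likely than a vesicle effect.

Equal protein also needn't mean equal vesicles. If silencing reduces release, contaminants could make up more of the dose. Nearly abolishing the effect would take a severalfold dilution, which particle counts should reveal. Equal viability and unchanged proliferation make dying fibroblasts or extra carcinoma cells poor explanations.

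I would conclude that podoplanin supports pro-invasive activity in the small-vesicle fraction, most likely by travelling on vesicles or altering their cargo. Next I would purify by density gradient, check that activity follows CD63 and TSG101, blot for podoplanin and fibronectin, and compare equal particle numbers. I would then rescue with silencing-resistant podoplanin and block podoplanin on control vesicles to test whether it acts directly.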